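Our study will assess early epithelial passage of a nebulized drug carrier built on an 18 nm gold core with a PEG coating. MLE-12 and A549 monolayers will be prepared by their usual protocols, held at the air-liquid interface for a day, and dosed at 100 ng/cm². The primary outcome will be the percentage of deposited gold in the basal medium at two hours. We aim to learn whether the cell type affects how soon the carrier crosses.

We will first measure surface liquid depth, just before dosing, by pipetting about ten spare inserts per line. Each µL/cm² corresponds to 10 µm, and readings below about 10 µm give only an upper limit. MLE-12 can carry about 70 µm, against less than 10 µm for A549.

If depths differ, we will add an arm in which the shallow culture is topped up to match, and compare its two-hour passage with that of unadjusted inserts. Matching depths will send us looking for other causes, and an ineffective top-up will point to cells, secretions or coating.

Why would equally dosed cultures differ early on? Deeper liquid dilutes the particles and lengthens their path to the cells. That is probably why citrate-coated 18 nm gold lags in MLE-12 before catching up by 24 hours, although slower uptake remains possible. Our PEG coating may or may not share that lag.

If the top-up slows passage, we will repeat the comparison at equal depth and verify that the gap closes, rather than assume so, before attributing anything to cell type.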